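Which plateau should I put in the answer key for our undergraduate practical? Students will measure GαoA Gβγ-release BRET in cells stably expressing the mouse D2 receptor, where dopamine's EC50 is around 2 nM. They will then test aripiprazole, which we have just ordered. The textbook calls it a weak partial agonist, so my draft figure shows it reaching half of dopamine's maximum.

Draw it at 95-100%. Such high dopamine potency suggests ample spare receptors, and with GαoA even agonists that look silent in cAMP assays can saturate the sensor. Your students would probably conclude that aripiprazole is a full agonist.

To demonstrate partial efficacy, add arrestin recruitment or Gαi1 activation. Explain that unequal heights across assays do not establish bias, which requires comparing operational-model log(τ/KA) values after subtracting dopamine's.

Experience is mixed across labs, so pilot both drugs on your mouse receptor line before printing the key.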